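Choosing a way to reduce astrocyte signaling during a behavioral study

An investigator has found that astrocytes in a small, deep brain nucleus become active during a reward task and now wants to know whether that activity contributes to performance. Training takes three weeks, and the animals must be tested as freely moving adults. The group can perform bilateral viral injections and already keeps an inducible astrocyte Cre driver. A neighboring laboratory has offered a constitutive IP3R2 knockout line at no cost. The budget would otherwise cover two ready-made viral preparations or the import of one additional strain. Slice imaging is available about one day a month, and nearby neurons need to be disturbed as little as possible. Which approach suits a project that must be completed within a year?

I would buy two viruses: the calcium pump CalEx (AAV5-GfaABC1D-hPMCA2w/b) and a matched fluorescent control. This gives local, sustained suppression in adults without breeding or tethering. Inject about 200 to 300 nl per side, three weeks before training, or after training if performance must be separated from learning.

Pilot a few mice first, using the slice days to confirm reduced calcium signals, and stain for spread, neuronal expression and gliosis. If even slight neuronal leak is unacceptable, buy Cre-dependent versions for the existing driver instead, allowing time for tamoxifen. The inhibitor iβARK is a better choice if the activity is known to be Gq driven.

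The free knockout is only useful as supporting evidence. Its loss is lifelong and body-wide, and spares some calcium signals, so neither outcome would settle this nucleus's role.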